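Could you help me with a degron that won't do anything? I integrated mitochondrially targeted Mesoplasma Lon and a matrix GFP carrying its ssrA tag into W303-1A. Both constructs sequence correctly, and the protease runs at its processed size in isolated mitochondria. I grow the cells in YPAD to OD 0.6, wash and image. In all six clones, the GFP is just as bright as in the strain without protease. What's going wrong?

My best bet is the log-phase YPAD culture. In ade2 strains like W303-1A, mitochondrial mf-Lon only clears tagged GFP once adenine runs low and growth slows, even when expressed constitutively. The reason isn't known. Six identical clones and a processed protease argue against a bad integrant or failed import, so I'd consider these in order:

1. The cells have too much adenine. Grow both strains in synthetic complete medium with only about 20 mg/L for 16 to 18 hours, and image without diluting back. Reddening signals depletion. For timed induction, grow with 50 mg/L adenine to OD 1.2 to 1.5, wash, and resuspend at OD 3 in medium with 1% glucose and 0 to 2 mg/L adenine for about 4 hours.
2. The imaging may hide a difference. YPAD and ade2 cells both autofluoresce, so include a strain without GFP and check that your signal is mitochondrial and unsaturated.
3. The degron may be inaccessible or clipped off. It must end the protein, with no added residues before the stop. If it does, try a short flexible linker ahead of it.
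4. The protease may be poorly active. It normally tolerates a C-terminal epitope or fluorescent fusion, so removing one is a last resort.

If GFP persists, chase adenine-depleted cultures with 100 µg/mL cycloheximide, blotting both strains for GFP at 0, 1, 2 and 4 hours. Faster loss with Lon means the system works and needs a weaker GFP promoter or stronger Lon promoter. Equal loss suggests an endogenous protease such as Pim1 recognises the tag, so try a more selective engineered pdt variant. If neither loses GFP, rebuild with the linker and untagged Lon.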